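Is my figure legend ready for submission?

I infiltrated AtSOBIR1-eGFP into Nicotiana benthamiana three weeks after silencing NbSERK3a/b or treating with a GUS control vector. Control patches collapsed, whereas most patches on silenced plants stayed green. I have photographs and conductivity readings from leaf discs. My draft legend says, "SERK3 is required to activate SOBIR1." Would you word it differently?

That legend could mistake missing receptor for failed activation. SERK3 silencing lowers SOBIR1 protein, even though disabling SOBIR1's own kinase raises it, so the patches might be green simply because they contain too little.

Harvest about 40 hours after infiltration with P19, before collapse, and compare GFP immunoprecipitates from equal total protein. If the band weakens, write only that silencing reduces both cell death and accumulation.

To address activation, give unsilenced leaves SOBIR1 plus a neutral control, wild-type BAK1, or untagged dominant-negative BAK1 D416N or C408Y. Use OD600 0.5 for each construct and 1 for P19, adjusting until SOBIR1 levels match. Stain the immunoprecipitated receptor on a gel with Pro-Q Diamond and then Sypro Ruby. Report Pro-Q divided by Sypro, with the control at 100% and kinase-dead SOBIR1 indicating background.

If the variants give lower ratios and less death than wild-type BAK1, your legend can say that full SOBIR1 signalling depends on functional BAK1. Direct phosphorylation by BAK1 would remain unproven.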